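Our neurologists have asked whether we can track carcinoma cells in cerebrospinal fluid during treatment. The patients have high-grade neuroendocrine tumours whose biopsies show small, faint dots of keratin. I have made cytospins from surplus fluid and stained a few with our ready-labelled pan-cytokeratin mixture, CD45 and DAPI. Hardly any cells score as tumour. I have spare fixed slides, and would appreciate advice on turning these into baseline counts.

Those faint dots suggest that the cells offer very little for an antibody to bind. A ready-labelled mixture can leave the great majority below threshold despite recognising many keratins, so your baselines could be falsely reassuring.

Use a secondary antibody to multiply the signal on the spare slides. Permeabilise them, block Fc receptors, and incubate for half an hour with unlabelled CK3-6H5 plus AE1 and AE3, trying 5 µg/mL first. Follow three washes with 20 minutes in 10 µg/mL Alexa Fluor 488 anti-mouse IgG1, CD45-PE at about 1:11 and 0.5 µg/mL DAPI. Wash three more times and count green, nucleated cells without CD45.

Check the CD45 label beforehand. You want clone 5B1, an IgG2a, because any mouse IgG1 clone would attract the secondary and colour the lymphocytes green.

Performance in spinal fluid needs checking locally. Before using precious slides, measure recovery from known numbers of a low-keratin line, and set thresholds with leukocytes alone and a preparation without cytokeratin primaries. Even then, a negative slide cannot exclude tumour.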